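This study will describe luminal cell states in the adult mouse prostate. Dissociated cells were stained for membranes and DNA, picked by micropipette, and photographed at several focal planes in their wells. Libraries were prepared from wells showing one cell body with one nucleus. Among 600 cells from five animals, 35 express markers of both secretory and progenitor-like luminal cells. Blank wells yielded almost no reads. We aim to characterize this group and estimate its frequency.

We will analyze the mixed group as individual cells. Co-expression in a dissociated epithelium raises concern when material is captured unseen, because attached neighbors can share a barcode far more often than loading statistics predict. Here, every sequenced well was imaged and held one cell with one nucleus. Attached pairs therefore do not explain the group, and we will not apply synthetic-mixture filtering or remove it as doublets.

After standard quality control and normalization, we will cluster the cells, score cell cycle, and check how the group is distributed across animals and plates. We will compare it with each of the two luminal populations using counts summed by animal and group, with animal included in the model and the false discovery rate controlled at 5%.

Its frequency, about 6% overall, will be reported per animal as a share of picked cells, since picking may not reflect tissue proportions. We will describe it as a co-expressing luminal state. Any claim about its descendants will require lineage tracing.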